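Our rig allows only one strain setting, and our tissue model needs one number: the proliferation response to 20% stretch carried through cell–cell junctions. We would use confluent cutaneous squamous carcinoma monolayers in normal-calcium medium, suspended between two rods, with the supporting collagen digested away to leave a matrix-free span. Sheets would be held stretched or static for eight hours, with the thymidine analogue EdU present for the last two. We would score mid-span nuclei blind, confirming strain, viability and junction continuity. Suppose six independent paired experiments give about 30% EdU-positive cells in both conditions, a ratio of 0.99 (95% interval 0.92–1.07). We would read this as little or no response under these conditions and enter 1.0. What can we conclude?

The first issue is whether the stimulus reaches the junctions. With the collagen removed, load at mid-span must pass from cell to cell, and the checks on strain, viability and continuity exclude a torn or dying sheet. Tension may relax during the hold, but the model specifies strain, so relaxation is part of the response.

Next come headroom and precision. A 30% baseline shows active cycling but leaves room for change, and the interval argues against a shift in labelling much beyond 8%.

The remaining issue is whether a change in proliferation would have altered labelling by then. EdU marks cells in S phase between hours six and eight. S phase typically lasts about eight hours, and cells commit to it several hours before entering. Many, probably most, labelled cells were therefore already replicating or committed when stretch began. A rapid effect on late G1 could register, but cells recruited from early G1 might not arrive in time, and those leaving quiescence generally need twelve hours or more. What matters here, then, is whether enough cells pass into S phase during the hold for a change to show. The baseline answers that. With 30% labelled, these carcinoma sheets are cycling briskly despite confluence, and over six to eight hours much of the S-phase population leaves and is replaced. An appreciable change in entry would shift the count beyond this narrow interval. Recruitment on the following day belongs to a longer exposure, about which the proposed reading makes no claim.

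Nor is there an evident second route for the load that could cancel a junctional effect. On a coated membrane, stretch also pulls on matrix adhesions, whose growth signals might offset inhibition from junctions. Laboratories disagree about that, and it would need checking in an attached culture. Here the collagen has been digested away and the scored nuclei lie far from the rods, so those cells have no matrix adhesions to load.

The result supports little or no proliferation response to 20% stretch carried through junctions over eight hours in these sheets. The model should take 1.0, recorded with its interval of 0.92–1.07 and the conditions under which it was measured.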